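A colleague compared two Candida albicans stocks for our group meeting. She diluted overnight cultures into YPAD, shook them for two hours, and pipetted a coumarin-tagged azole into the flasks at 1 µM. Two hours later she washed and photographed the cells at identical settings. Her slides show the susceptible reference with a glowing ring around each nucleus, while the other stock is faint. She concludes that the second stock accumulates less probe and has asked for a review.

Check the susceptible reference first. It is labeled in the expected endoplasmic reticulum pattern, so her conclusion stands. Faint cells mislead when a tagged azole is loaded in PBS, where even susceptible yeast can stay dark with or without glucose. Her cells met the probe while growing in rich medium, and she stopped before the drug would be expected to boost its own entry. She can go ahead, subtract background from mean cell intensity, average across independent experiments, and report lower accumulation in the second stock.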